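"Detergent adds no activity, so the liposomes are empty." For the enzyme tPA in freeze-dried echogenic liposomes, this reading can be quite wrong. Enclosure shields the enzyme from proteins but leaves it free to cut small peptides, so it was being counted all along.

"Hormone adds little light, so the cells are unresponsive" fails too. Plant cells rested overnight with a cytokinin reporter still respond, but they make luciferase without stimulation, and the stockpile probably obscures new synthesis. The two errors share a pattern: the supposedly quiet reference is already active.

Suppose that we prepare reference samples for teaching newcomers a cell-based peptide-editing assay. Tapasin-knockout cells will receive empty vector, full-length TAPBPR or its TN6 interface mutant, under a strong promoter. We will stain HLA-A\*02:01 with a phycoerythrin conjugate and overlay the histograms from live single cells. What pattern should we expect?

One reference is assumed quiet merely because one interaction is blocked. Other interactions can survive, and a large supply amplifies them. TN6, like shielded tPA, may still reach some substrates, and like luciferase it will be abundant. Its histogram could be mistaken for a plasmid mix-up.

In practice, expect both TAPBPR samples above vector and broadly alike. TN6 loses recognition of folded MHC-I but probably still chaperones nascent chains. For references that reflect editing:

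1. Fuse both luminal domains to the HLA-G transmembrane domain.
2. Verify that both chimeras reach the surface.
3. Adopt them once wild type rescues and TN6 lies near empty vector.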